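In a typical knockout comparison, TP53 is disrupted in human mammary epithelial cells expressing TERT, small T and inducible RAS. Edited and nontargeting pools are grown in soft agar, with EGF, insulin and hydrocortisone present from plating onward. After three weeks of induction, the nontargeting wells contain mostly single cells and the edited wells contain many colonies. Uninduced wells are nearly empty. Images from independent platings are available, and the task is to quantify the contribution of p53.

Begin by inspecting the induced controls. In this cell system, uninterrupted EGF, insulin and hydrocortisone can sometimes support abundant colonies despite intact p53, leaving little room for a knockout to add more. That situation calls for omitting the three supplements during the first three days in agar, with RAS active, and then restoring them.

Here the induced controls remained mostly single cells while the edited cells grew. Complete medium already separates the pools, so the existing plates should be analyzed in the ordinary way. A deprivation step would add another stress without solving any problem.

Set one minimum colony diameter and apply it to all images with their labels concealed. Calculate colony-forming efficiency as 100 × colonies ÷ cells seeded. Average the technical wells within each plating, then estimate the difference between pools and its confidence interval across independent platings. Show the uninduced values to document the requirement for RAS. With loss of p53 protein verified, conclude that TP53 disruption increases RAS-driven colony formation in complete medium.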